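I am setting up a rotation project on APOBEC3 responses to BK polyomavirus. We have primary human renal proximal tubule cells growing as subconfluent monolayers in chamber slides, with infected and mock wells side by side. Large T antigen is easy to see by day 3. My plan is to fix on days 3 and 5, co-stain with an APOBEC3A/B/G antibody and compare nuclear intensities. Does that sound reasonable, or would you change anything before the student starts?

Your schedule is reasonable. Harvesting in the first week causes trouble in quiescent, differentiated urothelium, such as ureter organ culture, where detectable APOBEC3 lags behind viral proteins and accompanies cell extrusion at around three weeks. You are using dividing kidney cells in a monolayer. Infection runs its course over days in that system, so the urothelial timetable does not apply, and a three-week wait would risk overgrown mocks and badly damaged infected wells.

Go ahead and fix on days 3 and 5, with matched mocks on each day. Co-label large T antigen and APOBEC3, and include a positive control and a well without primary antibody. Image every well with the same settings, outline nuclei using a DNA stain and subtract background. Then compare antigen-positive, antigen-negative and mock nuclei, treating independent infections as your replicates.

Try to keep cell density similar between conditions. Have the student report the signal as APOBEC3A/B/G unless a more specific reagent or a transcript assay helps to identify the family member.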